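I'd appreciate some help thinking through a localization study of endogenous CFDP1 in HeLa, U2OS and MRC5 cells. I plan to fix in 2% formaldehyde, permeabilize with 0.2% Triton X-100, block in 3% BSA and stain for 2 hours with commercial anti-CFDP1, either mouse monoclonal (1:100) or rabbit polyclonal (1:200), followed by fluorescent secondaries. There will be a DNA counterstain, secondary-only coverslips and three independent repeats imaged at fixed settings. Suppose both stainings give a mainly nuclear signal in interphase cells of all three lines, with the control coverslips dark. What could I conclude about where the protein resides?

I first ask whether this protocol suits the material. Formaldehyde fixation followed by Triton is designed for thin, adherent cultured cells, and it relies on the protein being crosslinked in place and its epitopes remaining accessible. HeLa, U2OS and MRC5 are all cells of that kind, and CFDP1 is a smallish protein related to the yeast chromatin-remodelling subunit Swc5, with no obvious need for special handling.

Could preparation create a nuclear pattern? Light fixation can let some soluble cytoplasmic protein wash away. To reverse the conclusion, though, most of the protein would have to be cytoplasmic and be selectively lost in all three lines. With fixation preceding a mild detergent step, I think that is unlikely, although a minor pool could be missed.

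My other question is whether the antibodies are seeing CFDP1. Dark secondary-only coverslips exclude autofluorescence and secondary binding, but say nothing about cross-reaction by the primaries. With one antibody, that would leave appreciable doubt. Here, a mouse monoclonal and a rabbit polyclonal would both have to be dominated by off-target nuclear binding in three different lines. Overlapping immunogens could produce a shared cross-reaction, so I would look at the datasheets, but genuine recognition is much the simpler explanation and fits the protein's known chromatin connections. Loss of signal after knockdown would be the direct confirmation, though I would expect it to support the result.

I would conclude that endogenous CFDP1 is predominantly nuclear during interphase in HeLa, U2OS and MRC5 cells, as detected by two different antibodies. I would keep the claim at that level, since these images do not establish direct chromatin binding, exclude a small cytoplasmic pool or show where the protein goes in mitosis.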